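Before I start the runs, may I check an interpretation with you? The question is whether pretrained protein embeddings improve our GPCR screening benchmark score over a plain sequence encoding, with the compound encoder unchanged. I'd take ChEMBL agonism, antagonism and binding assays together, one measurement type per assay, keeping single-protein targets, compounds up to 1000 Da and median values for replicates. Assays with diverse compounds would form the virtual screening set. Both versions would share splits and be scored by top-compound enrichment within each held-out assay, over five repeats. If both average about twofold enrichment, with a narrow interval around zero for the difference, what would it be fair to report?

Enrichment within an assay asks whether a model puts that assay's best compounds near the top of its own list. Each list has one measurement type, so a binding Ki is never ranked against an agonist EC50, and differences in scale between assays do not enter the score directly.

I do wonder about mixing agonism, antagonism and binding, since one may be harder to predict than another. That could move the overall average, so the twofold figure belongs to this particular mixture. But both versions train on the same labels and face the same held-out assays, so the difficulty of the mixture is shared. For pooling to conceal a worthwhile overall gain, it would have to handicap the embeddings specifically, and I see no reason for that, as neither protein representation tells the model which effect was measured. Gains in one class could in principle cancel losses in another, but even then the benchmark score, which is your question, would not have improved.

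So it would be fair to report that pretrained protein embeddings gave no measurable improvement over plain sequence encoding on this GPCR screening benchmark, with the compound encoder held fixed. Both achieved about twofold enrichment across five repeats. Give the paired difference and its interval, because the narrow interval makes this an informative negative result: any average gain is unlikely to exceed its upper limit.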